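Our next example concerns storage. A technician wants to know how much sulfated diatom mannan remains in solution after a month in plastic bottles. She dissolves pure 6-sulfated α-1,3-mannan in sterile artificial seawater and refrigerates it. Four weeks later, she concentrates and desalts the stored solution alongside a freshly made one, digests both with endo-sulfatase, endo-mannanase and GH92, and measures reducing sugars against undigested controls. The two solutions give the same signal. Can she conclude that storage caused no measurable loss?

She can. You will remember that these enzymes may fail altogether on concentrated diatom exudate, where other secreted polymers travel with the target. Such samples need anion exchange before a negative means anything. But look at what went into her bottles: pure mannan and salts. No alga ever grew there, so there is no exudate to remove. Her reducing-sugar assay also sees mannose-6-sulfate, the main product, without a second sulfatase. She should simply subtract the controls, compare stored with fresh, and report no measurable loss.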